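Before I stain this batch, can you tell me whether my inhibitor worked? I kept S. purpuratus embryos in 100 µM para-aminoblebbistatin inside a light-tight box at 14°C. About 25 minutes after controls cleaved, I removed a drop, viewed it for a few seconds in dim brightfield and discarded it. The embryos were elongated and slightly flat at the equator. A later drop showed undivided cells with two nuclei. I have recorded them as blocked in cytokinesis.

Your reading is right. Shape changes would raise concern after several minutes under intense white lamps, which can restart furrowing while this drug is still present. Your culture stayed boxed, and only withdrawn drops received a brief, dim look, so that cause is absent. Elongation and equatorial flattening are normal at that time, and two nuclei in an undivided cell show that mitosis continued without cleavage. Fix the remaining embryos now in low light, since their nuclear cycles are still advancing, and stain as planned.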